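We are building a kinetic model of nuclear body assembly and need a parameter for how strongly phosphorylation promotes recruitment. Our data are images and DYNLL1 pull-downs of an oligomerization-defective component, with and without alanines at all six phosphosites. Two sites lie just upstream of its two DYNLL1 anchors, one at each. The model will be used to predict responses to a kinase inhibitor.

The observed loss equals the loss from absent phosphate plus any further loss from changed side chains. An inhibitor reproduces only the first term. The second can be large because DYNLL1 grips beyond its anchors and defects across motifs accumulate.

Therefore, mutate only sites outside each footprint, meaning the anchor, at least five upstream residues and a small downstream margin. Test the two inside sites individually and jointly in separate constructs, including unphosphorylated fragments. If those fragments bind less than unphosphorylated wild type, the six-site mutant cannot supply your parameter.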